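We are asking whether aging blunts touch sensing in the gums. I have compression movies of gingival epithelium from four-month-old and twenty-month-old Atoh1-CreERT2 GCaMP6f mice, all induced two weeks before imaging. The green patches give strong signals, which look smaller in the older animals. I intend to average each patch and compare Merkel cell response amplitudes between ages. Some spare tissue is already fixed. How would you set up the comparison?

Averaging each green patch is the customary analysis, but it assumes that the patch consists of Merkel cells. In adult oral epithelium, this driver can label mostly other cells, and those also respond to pressure. Your age difference could belong entirely to them.

First, stain whole mounts from both ages for GFP and the Merkel marker keratin 8 (K8). Divide double-positive cells by all GFP-positive cells, using areas where borders are unclear. Evidence on this driver's mislabeling is limited, so let your own staining decide. If nearly all the label is K8-positive at both ages, keep the line.

Otherwise, describe the existing movies as responses of labeled epithelial cells, except for responders individually confirmed as K8-positive. Repeat with VGLUT3-Cre driving GCaMP6f, and validate it the same way. In gingiva, accept only clustered cells, because most scattered ones lack K8. Outline single bodies about 9–12 µm wide, subtract background, and calculate (F − F0)/F0 against the resting fluorescence F0. Then compare ages with the mouse as your unit of replication.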